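Does one colony mean one cell? Not for Candida yeast lacking a wall-cutting enzyme. In rich broth, daughters stay attached to their mothers, and each bunch grows into a single colony. Any tally of objects understates the number of units if several can share an object.

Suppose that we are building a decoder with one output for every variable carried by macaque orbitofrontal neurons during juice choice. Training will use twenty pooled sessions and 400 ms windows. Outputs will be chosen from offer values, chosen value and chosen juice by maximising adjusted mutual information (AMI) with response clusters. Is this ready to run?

Read clusters for colonies and variables for cells. Correlated signals, blurred by differences between sessions, probably end up sharing clusters. The decoder would then lack outputs for information that the neurons carry. Yeast can be regrown on an agar where they separate, but our recordings are fixed, so the remedy lies in analysis.

The AMI peak tends to undercount, and should not set the decoder's size. Revise the plan as follows.

1. Fix the number of outputs from prior evidence, which supports four in this task.
2. Cross-check by regression, retaining each added variable that explains at least another 5% of responses.
3. Widen the candidate list, then use AMI to compare subsets of the size chosen.
4. Keep that size even if a smaller subset scores higher.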